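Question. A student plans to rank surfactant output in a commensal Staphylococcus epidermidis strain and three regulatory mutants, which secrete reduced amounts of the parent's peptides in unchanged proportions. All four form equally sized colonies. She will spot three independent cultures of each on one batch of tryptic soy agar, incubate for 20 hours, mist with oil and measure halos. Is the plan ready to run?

Model answer. Unequal growth is the obvious concern, but the colonies are the same size.

A subtler issue is that a zone's width reflects how easily a substance moves as well as how much is present. That can misrank unrelated staphylococci, probably because poorly soluble peptides remain near the colony, leaving an active strain with a small halo. For this to happen, however, the strains must release chemically different mixtures.

These four release the same peptides in the same proportions, so none has a more mobile product, and wider halos should indicate greater output. The plan is ready. She should photograph immediately after misting, measure from colony edge to halo edge, and rank the strains, treating differences within replicate error as ties.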